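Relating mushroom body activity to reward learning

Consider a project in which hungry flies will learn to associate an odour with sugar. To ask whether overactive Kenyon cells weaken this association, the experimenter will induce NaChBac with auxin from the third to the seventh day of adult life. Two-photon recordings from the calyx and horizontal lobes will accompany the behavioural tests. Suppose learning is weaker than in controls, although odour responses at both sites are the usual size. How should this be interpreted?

An odour response appears when calcium enters a neurite and binds the indicator, and that entry does not require an action potential. After four days of adult NaChBac expression, Kenyon cells have largely lost their ability to spike, yet their axons and dendrites give normal-looking responses. Slow plateaus and locally boosted calcium influx are the likely cause. Both "little changed" and "the cells are overactive" are therefore wrong readings.

Excitability is measured by somatic whole-cell recording in vivo, here on day seven. Expressing cells and identically induced controls without the channel are held near −60 mV and given one-second steps from −40 to +100 pA at 10 pA intervals. Only fast, narrow spikes are counted, with visual checking because they are small. Plateaus are excluded.

A laboratory unable to patch should average cell-body ΔF/F over several odours and every soma, including silent ones. This signal falls with NaChBac, although a normal value would not prove normal spiking.

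Compare the groups' spike counts at each current before assigning the learning defect to any change in firing.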